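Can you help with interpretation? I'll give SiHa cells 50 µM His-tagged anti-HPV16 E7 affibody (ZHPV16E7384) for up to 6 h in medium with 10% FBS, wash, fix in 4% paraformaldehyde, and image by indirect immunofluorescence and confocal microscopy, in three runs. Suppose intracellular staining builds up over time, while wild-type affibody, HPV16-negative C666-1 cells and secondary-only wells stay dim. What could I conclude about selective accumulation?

Because affibodies derive from protein A, binding to serum IgG could conceivably influence uptake. However, 10% FBS supplies roughly a few tenths of a micromolar IgG at most, against 50 µM affibody, so very little could be complexed. The substitutions that create E7 binding also replace much of the Fc-binding surface. Wild-type affibody retains that surface yet stays dim, which argues strongly against IgG-driven uptake. Direct capture of detection antibodies would likewise favor the wild type.

A second possibility is that SiHa cells simply take up more protein, or that this variant is generally sticky. The first should also brighten the wild-type wells, and the second should brighten C666-1. An unrelated binding partner peculiar to SiHa remains possible, since the lines differ in more than HPV status, but it is a less economical explanation. Dim secondary-only wells exclude appreciable secondary background.

The result would support time-dependent, selective intracellular accumulation of ZHPV16E7384 in SiHa relative to C666-1, dependent on its engineered binding surface and consistent with E7-mediated retention. It need not mean selective entry, since both lines could admit the protein while only one retains it. Attributing retention specifically to E7 would take E7 knockdown or a matched expressing line.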